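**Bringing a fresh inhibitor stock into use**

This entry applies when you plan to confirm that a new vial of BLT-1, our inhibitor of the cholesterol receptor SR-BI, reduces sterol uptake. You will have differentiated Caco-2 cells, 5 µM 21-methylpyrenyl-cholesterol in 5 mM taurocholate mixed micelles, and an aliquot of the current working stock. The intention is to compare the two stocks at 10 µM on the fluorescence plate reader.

Active BLT-1 looks inert in these cells and micelles when the tracer is 22-NBD-cholesterol, whose uptake it does not alter. Such a reading rules out neither a good vial nor SR-BI activity. Labs disagree about NBD's behaviour, so projects using it as a passive control should validate it locally. This procedure uses the pyrene probe, whose uptake here drops by more than half, so the ordinary comparison is sufficient.

1. Assign replicate wells to solvent, current stock and new stock. Match solvent concentrations so that only the inhibitor varies.
2. Incubate all wells with the labelled micelles for the same period, because the signal builds with time.
3. Wash in buffer with 2 mM taurocholate to remove probe left outside the cells.
4. Lyse in 0.5% SDS and read at 330/400 nm excitation/emission. Prepare standards in lysate so that their background matches the samples.
5. Divide each treated mean by the solvent mean to put both stocks on one scale. If they give a similar, clear reduction, date the new vial and put it into use.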